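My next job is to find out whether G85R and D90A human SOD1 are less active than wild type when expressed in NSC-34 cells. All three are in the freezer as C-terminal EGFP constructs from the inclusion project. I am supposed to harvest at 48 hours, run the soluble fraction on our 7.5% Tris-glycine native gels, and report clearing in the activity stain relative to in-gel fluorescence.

An activity stain shows the cells' own mouse SOD1 as well as the human enzyme, while a fluorescence scan shows only the tagged one. In this line, on this gel, SOD1-EGFP sits too close to the mouse band to quantify accurately. Even an inactive mutant could seem to work because of its neighbor.

So the freezer stocks are for inclusion imaging and denaturing anti-GFP blots, and I need tdTomato versions. Those are known from bench use to give bands measurable apart from mouse SOD1, though that isn't a formal accuracy comparison or evidence that the tag spares activity and dimer formation.

My lanes will hold wild type, G85R, D90A and untransfected lysate. Both gel layers should be pH 8.8, with 4.5% for stacking and 7.5% for resolving. At 4°C, I'll give it half an hour at 60 V and two and a half hours at 125 V. Then I'll scan, stain the same gel, and calculate fusion clearing over fusion fluorescence with the host band omitted. I'll start the three subclonings today.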